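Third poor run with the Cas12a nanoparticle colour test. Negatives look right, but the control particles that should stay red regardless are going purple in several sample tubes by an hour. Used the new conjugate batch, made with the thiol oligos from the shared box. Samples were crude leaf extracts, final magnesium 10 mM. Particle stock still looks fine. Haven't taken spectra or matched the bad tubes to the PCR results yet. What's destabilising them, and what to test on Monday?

My best bet is that target-activated Cas12a is cutting the DNA off your control particles, which then aggregate in the magnesium. The shared oligo may be ordinary DNA, or only partly protected, and LbCas12a can slowly cut even fully phosphorothioate or 2′-O-methyl strands. Next likeliest is the leaf extract itself, followed by a thin coating on the new batch.

Before Monday, match the purple tubes to the PCR results and check the oligo's order sheet. Failures confined to positives point strongly to cleavage.

Then run these for an hour at 10 mM magnesium, alongside the old conjugate if any remains:

- Test Cas12a and guide with and without clean target, leaving out extract. Purple only with target means cleavage, so remake the controls with locked nucleic acid (LNA) at every position, or use thiol-PEG. Oligo protection varies between labs, so retest the new particles with your activated enzyme, both in buffer and in extract.
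- Test an offending extract without Cas12a. Purple here implicates plant nucleases, salts or other extract components. Dilute five- to tenfold, or heat at 95 °C for five minutes and spin, with column cleanup as the fallback.
- Test buffer alone. Purple suggests poor coverage, so reconjugate with freshly TCEP-reduced oligo.

Take spectra at the start and end against matching particle-free blanks, since leaf pigments can disguise the red shift. PEG controls are the most dependable, but won't reveal plant nucleases, so also run a no-guide tube of test particles for each extract. Treat samples whose controls turned purple as unresolved for now.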